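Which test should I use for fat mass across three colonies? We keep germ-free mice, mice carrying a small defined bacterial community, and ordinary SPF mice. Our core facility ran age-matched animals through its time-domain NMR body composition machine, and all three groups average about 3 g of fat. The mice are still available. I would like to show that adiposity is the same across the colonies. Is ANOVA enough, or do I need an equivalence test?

Claiming similarity takes an equivalence test, but you need a different measurement first. Expect a full caecum of around 3 g in your germ-free mice, 1.5 g with a minimal community and 0.5 g in SPF animals. That spread rivals their entire fat mass, and magnetic resonance can misread some of the contents as fat. Your germ-free mice may really be leaner.

The error differs from mouse to mouse, so no constant will remove it. Recalibrating or adjusting body weight won't help either. Don't rely on rescanning with the caecum out, since that can send SPF readings upwards.

Base the claim on blinded dissection. Weigh each mouse and its full caecum yourself, keeping both out of your partner's sight until the caecum is gone. Have your partner weigh the interscapular brown, inguinal and visceral fat from coded carcasses, always cutting to the same boundaries. Test those weights, adjusting for body mass less caecum.

The evidence is narrow and comes from EchoMRI. To assess your machine, plot its readings against combined pad weight and look for higher or noisier germ-free values.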